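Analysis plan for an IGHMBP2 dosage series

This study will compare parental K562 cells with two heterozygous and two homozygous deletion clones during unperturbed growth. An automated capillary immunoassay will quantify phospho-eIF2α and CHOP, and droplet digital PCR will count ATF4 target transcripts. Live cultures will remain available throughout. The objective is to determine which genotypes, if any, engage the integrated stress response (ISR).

The primary endpoint will be an ATF4 translation reporter read by flow cytometry. Full K562 knockouts show a modest reporter rise without detectable increases in the standard markers, and we will not assume that different instruments overcome this. The rise is not detected in heterozygotes, so they will be analyzed separately. Digital PCR will address target induction only.

1. All lines will receive a lentiviral reporter with CMV-driven mApple behind ATF4's two upstream open reading frames (uORFs) and EGFP under a second CMV promoter. Transduction will stay below 50%, with identical sorting.
2. Overnight thapsigargin at 250 nM will verify inducibility, which demonstrates sensitivity to large responses only.
3. Every line will receive DMSO or 500 nM ISRIB, an ISR inhibitor, for 24 hours. Parental cells respond mildly, so their inclusion is essential.
4. We will acquire at least 4,500 cells per sample on each of four days and divide median mApple/EGFP by the same-day parental DMSO value. Each color will also be plotted, because GFP falls in knockouts.
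5. Log ratios will be modeled on genotype, treatment and their interaction. The interaction tests whether ISRIB narrows the gap, since a larger effect in knockouts is not established.
6. TagBFP-tagged IGHMBP2 will be re-expressed and compared with TagBFP alone. Reversal will link the signal to gene loss without identifying a pathway.

Weak, sustained eIF2α phosphorylation is the favored explanation, but this design cannot distinguish it from altered uORF reinitiation combined with ISRIB suppression of basal signaling.

An inducible reporter with ratios matching within daily scatter will be reported as no detectable activation. If only EGFP changes, any ATF4 claim will require the gap to disappear with a uORF-mutant reporter. A higher ratio whose gap is significantly narrowed by both ISRIB and re-expression will be called consistent with a mild ISR. Otherwise, we will report the ratio and name no pathway.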